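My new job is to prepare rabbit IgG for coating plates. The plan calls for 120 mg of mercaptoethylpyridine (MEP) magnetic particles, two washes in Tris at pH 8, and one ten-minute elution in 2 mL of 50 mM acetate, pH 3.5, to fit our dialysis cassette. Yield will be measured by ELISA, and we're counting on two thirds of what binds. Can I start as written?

The liquid volume here was chosen to suit the next step, regardless of how much solid it must unload. In any single extraction, less liquid per gram leaves a larger share on the solid. I'd be at 60 mg/mL in a weak buffer, and most of my IgG might never reach the cassette.

I can't rely on pH 3.5 to compensate, because batch release from MEP can depend more on acetate strength and particle concentration. Even at 20 mg/mL, 50 mM can release under a fifth, while 0.5 M at pH 4 gives about three quarters, with poorer purity. Buffering or salt probably explains that difference. At 60 mg/mL, even the strong buffer may give only half.

So I'll provisionally use 6 mL of 0.5 M acetate, pH 4, and find a larger cassette. Other groups get mixed results, so first I'll test aliquots in 0.05 to 1 M acetate at both 20 and 60 mg/mL, measuring release by ELISA and albumin by gel. I'll keep the weakest buffer that delivers two thirds, adding a second elution if one falls short.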